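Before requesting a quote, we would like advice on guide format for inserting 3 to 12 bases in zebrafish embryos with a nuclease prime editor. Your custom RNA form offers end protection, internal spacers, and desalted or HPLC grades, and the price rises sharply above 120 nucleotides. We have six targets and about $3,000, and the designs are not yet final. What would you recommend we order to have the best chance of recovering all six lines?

I would order chemically synthesised pegRNAs with a homology arm of about 13 nucleotides, desalted, with end protection and no internal spacer. In embryos these tend to give several times more exact insertions than springRNAs, which lack the arm and rely on error-prone end joining. A 20 nucleotide targeting sequence, 76 nucleotide scaffold, arm, insert and 10 to 12 nucleotide primer binding site (PBS) come to 122 to 133 nucleotides, so accept the surcharge.

Ask for 2'-O-methyl and phosphorothioate protection on the three residues at each end. The smallest scale is usually enough, since 2 nmol covers many injection sessions. HPLC removes truncated molecules, but at this length it is costly and loses material, so I would put that money towards alternative guides.

Before finalising designs, sequence each target in your breeding stock. The insert lands at the cut, three bases upstream of the PAM, so check its position, orientation and reading frame, and that it disrupts the target enough to prevent recutting. If you need to insert a few bases away from the cut, extend the template so the arm lies beyond the insert.

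Order one guide per target first, and reserve about $600 for sequencing and the rest for redesigns. If six guides would take much over half the budget, pilot two or three before ordering the others, since yield varies by locus. Inject each as a ribonucleoprotein at the one-cell stage, then sequence amplicons from about ten embryos plus uninjected controls. Judge them by exact insertions as a percentage of all reads. At around 5% or more, I would raise 40 to 60 fish per target and expect to screen about 20.

For weaker targets, let the reads guide the reorder. If there is little editing of any kind, change the target site. If you see mostly ordinary indels, try another PBS or arm length. Even if scaffold read-through dominates, I would redesign before paying for an abasic spacer, which suppresses those products but seems to add few if any exact insertions in embryos. For a stubborn locus, Cas9 with a single-stranded oligo donor is an inexpensive fallback.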